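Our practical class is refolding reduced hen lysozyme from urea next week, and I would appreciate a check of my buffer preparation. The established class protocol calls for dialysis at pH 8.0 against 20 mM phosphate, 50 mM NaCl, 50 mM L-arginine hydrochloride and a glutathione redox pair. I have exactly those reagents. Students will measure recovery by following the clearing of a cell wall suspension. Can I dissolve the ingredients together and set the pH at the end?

Yes, you can. Order of addition matters when a recipe uses arginine free base, which pushes weak phosphate to roughly pH 10–10.5. Titrating that back can remove alkalinity that was helping to prevent aggregation. Your protocol uses the hydrochloride, which causes no such rise, so there is no alkaline benefit to lose.

Dissolve the phosphate, salt and arginine hydrochloride in about 90% of the final volume, and bring the solution to the dialysis temperature. Add the glutathione just before use, adjust to pH 8.0, top up with water and dialyse as written.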